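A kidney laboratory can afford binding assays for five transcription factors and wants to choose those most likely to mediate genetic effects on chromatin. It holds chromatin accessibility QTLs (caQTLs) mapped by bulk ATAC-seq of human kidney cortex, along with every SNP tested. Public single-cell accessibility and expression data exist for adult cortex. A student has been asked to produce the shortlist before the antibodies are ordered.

**1. What would a quick shortlist get wrong?**

Ranking motifs across all caQTLs would steer the budget toward broadly active factors. A podocyte factor acts at few peaks, and variants elsewhere in the cortex's chromatin swamp its enrichment.

**2. How should the ranking be built?**

Define each cell type's open regions from the public data. Take both caQTLs and tested, non-associated SNPs from within each set, so that its normal motif content cancels out. Score both alleles and flag motif changes above a cutoff, trying several. Apply Fisher's exact test to caQTL status versus motif alteration, correcting over every motif and set. Add a pooled test for broad factors.

**3. Which hits deserve antibodies?**

Merge redundant motifs, then favor those whose caQTL regions are preferentially open where a matching factor is expressed. Do not simply take the five smallest p-values, because cell-type-specific hits tend to be modest. The approach has had little benchmarking, and a motif cannot identify the bound protein, so the assays are a real test.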